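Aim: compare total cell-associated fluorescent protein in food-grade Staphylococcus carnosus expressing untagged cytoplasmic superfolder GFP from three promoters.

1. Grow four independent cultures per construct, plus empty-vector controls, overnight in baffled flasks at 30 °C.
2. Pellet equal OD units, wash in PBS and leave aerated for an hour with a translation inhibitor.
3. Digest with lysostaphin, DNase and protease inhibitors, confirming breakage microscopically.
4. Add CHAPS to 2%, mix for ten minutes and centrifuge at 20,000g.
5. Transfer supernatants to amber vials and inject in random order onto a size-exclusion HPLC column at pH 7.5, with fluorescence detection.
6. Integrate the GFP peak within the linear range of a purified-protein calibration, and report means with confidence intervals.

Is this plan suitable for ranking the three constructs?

We can trace one GFP molecule from the ribosome to the detector and ask whether its chance of being counted depends on the promoter. It folds quickly, but needs oxygen to form its chromophore. A dense overnight culture may be short of oxygen even in baffled flasks, leaving some molecules dark at harvest. The aerated hour in PBS lets most of them mature, while the inhibitor prevents new synthesis. Superfolder GFP is stable and carries no degradation tag, so little should disappear during that wait.

Next it has to escape a thick staphylococcal wall. Lysostaphin cuts the glycine cross-bridges present in S. carnosus, and although stationary cells can digest more slowly, we confirm breakage under the microscope. The released protein meets proteases, but its compact barrel and the inhibitors protect it. It then spends ten minutes in 2% CHAPS, a mild detergent that should leave the barrel folded and fluorescent.

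The spin is where we could lose material selectively, if the strongest promoter drove GFP into fluorescent aggregates. That would be a real concern with a poorly folding fusion or a membrane-anchored protein. Here we have an untagged, highly soluble variant made at 30 °C, so we have little reason to expect a substantial share in the pellet. The supernatant should represent the cell-associated fluorescent pool.

Our molecule then waits in the autosampler, where amber vials limit bleaching and random order keeps slow drift from tracking a construct. On the column, pH 7.5 gives every sample the same bright state, whatever the acidity of its culture. Size exclusion separates it from free flavins, the empty vector reveals any overlapping background, and the calibration guards against detector saturation.

I would go ahead as planned. I am fairly confident that the risk of a handling artefact changing the order is low, and that this will rank the constructs by fluorescent protein accumulated per OD unit under these overnight conditions.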